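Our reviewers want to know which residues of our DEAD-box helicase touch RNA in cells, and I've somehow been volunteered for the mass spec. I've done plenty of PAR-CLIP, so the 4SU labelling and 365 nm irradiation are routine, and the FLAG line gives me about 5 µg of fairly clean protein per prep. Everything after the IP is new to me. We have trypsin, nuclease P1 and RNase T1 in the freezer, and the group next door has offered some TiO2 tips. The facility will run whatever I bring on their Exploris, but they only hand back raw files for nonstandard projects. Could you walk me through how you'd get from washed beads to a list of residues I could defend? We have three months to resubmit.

I'd digest on the beads, enrich on TiO2 and search with the free OpenMS NuXL tool. Pool preps to about 25 µg per sample, since little is crosslinked, and pilot now alongside an unirradiated control.

1. Wash with 1 M salt, then detergent-free 50 mM Tris, pH 7.9.

2. Denature in 4 M urea, dilute below 1 M, and digest with T1 (100 U) and P1 for two hours at 37 °C. Add trypsin at 1:20 overnight.

3. Desalt on C18. Load the tips in 80% acetonitrile, 5% TFA and 1 M glycolic acid, wash without glycolic acid, and elute with 1% ammonia. Acidify, desalt and dry, keeping the flow-throughs.

4. Request a 60 minute data-dependent run with HCD at 30%, MS2 resolution of 30,000 and 120 ms fills.

5. Search your helicase, co-purifying proteins and decoys using a 4SU preset, up to three nucleotides, two missed cleavages and 1% crosslink FDR. Include crosslinked 4SU with both one phosphate (+306.0253 Da) and two (+385.9916 Da), since the diphosphate can dominate even after P1.

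6. Report residues bracketed by shifted fragments, found in two of three replicates and absent without UV. Otherwise, report the peptide. For diphosphate matches, look for fragments showing unphosphorylated serine, threonine and tyrosine, since a phosphopeptide carrying the monophosphate weighs the same.

Map the sites onto an RNA-bound DEAD-box structure, and reserve month three for testing two or three mutants on your usual PAR-CLIP gel. If the pilot is empty, crosslink purified protein to 4SU RNA with AMP-PNP, then target those peptides in the cellular samples.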